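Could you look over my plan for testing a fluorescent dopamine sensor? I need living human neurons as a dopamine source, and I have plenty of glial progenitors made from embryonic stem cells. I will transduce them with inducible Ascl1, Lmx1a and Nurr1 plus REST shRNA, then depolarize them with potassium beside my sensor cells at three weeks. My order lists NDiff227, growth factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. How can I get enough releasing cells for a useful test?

Change the order first. Buy Neurobasal and B27 in place of NDiff227, keep the growth factors, and cross off the last five items. That cocktail is familiar from fibroblasts, which do gain from CHIR99021 and do best in an N2-supplemented base. With your cells, the listed recipe would sacrifice around nine in ten of the tyrosine hydroxylase (TH)-positive neurons you could have had, and you might blame a weak signal on the sensor.

The day after transduction, put 2 µg/mL doxycycline into the glial medium. From day 3, feed with B27/Neurobasal, growth factors and the same doxycycline dose. Resist giving a short CHIR99021 pulse, since even early exposure costs TH cells.

Stain spare wells for TH, TAU and DDC at two weeks. The recipe has had little replication, so borrow enough of the original medium for a few comparison wells. Day 21 is a reasonable time to try potassium, with a dopamine standard as your positive control. Expect dividing glia alongside the neurons, and do not take release as proof of mature firing.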